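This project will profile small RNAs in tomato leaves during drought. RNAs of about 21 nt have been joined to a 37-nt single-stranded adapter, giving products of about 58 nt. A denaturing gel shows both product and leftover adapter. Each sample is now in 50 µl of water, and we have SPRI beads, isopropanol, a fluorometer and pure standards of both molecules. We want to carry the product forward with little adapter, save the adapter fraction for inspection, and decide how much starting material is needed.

A quick estimate that both molecules bind well in plenty of alcohol would overstate adapter recovery severalfold and miss the chance to separate them. At 7.5% PEG, single-stranded DNA reaches half recovery near 39% isopropanol for 58 nt, but needs about 48% for 37 nt and 53% for 30 nt.

1. We will start at 41% isopropanol, where roughly four-fifths of a 58-mer binds against only a tenth of a 37-mer. Going lower favors purity, and going higher favors yield. At 51%, most of the adapter would bind too.

2. We will hold PEG at 7.5%. For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). Bead suspension (20% PEG, 2.5 M NaCl) makes up 0.375V, and pure isopropanol makes up QV/100. Our samples therefore need 87 µl and 95 µl, respectively. Accurate pipetting matters because three percentage points can double recovery.

3. We will save the supernatant, then wash the beads and elute the product. To collect the adapter, we will recalculate for 54.5% using the original 50 µl, which means adding another 147 µl of beads and 245 µl of isopropanol to the supernatant. Product missed earlier will contaminate this fraction.

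4. We will calculate input as the required amount divided by fractional recovery, separately for each length. Obtaining 80 ng of product should take about 100 ng.

5. These expectations apply to plain DNA and one bead formulation, so we will recalibrate for our RNA-containing product. Each standard will be tested alone at 38%, 41% and 44%, with input and eluted amounts compared by fluorometry. We will then check the mixture by electrophoresis, since binding can shift when both are present.

We will not count on recovering unligated 21-nt RNA, or on cleanly separating molecules much less than 20 nt apart.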